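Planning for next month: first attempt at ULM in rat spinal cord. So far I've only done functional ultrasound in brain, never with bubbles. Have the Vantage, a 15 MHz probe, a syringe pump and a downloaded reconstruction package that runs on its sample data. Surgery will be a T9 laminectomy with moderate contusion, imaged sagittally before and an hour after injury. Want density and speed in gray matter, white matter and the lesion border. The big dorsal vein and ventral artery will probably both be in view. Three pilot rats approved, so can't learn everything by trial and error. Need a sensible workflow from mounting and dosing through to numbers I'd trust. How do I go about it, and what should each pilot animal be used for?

Prioritize motion control, since breathing moves the cord further than a small vessel's width. First, run your acquisition and reconstruction on a flow phantom.

1. Use rat one, uninjured, for mounting and dosing. Clamp T8 and T10, keep the dura intact and couple with warm saline. Start at 500 to 1,000 compounded frames/s and MI 0.1, infusing regularly mixed SonoVue at 50 µL/min. Adjust until parenchymal bubbles are separate, even if the big vessels crowd.
2. Use rat two for repeated ten-minute baselines, establishing variability and necessary duration, then practice the contusion.
3. Rehearse everything on rat three with settings frozen.

In your package, lift any detection cap that frames routinely reach, since bright peaks may crowd out faint vessels. Uncapping admits false detections, so suppress clutter and noise before localization until the saline is nearly empty.

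Discard breath-corrupted frames, register the rest and mask both big vessels. Draw regions on B-mode and baseline maps, then compare density and median speed at matched dose and usable duration. Trust changes exceeding baseline variability.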